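What does it take to call a marker specific? CD66b is taught as a marker of granulocytes, the white cells that include neutrophils. Yet use it to pull cells from the blood of someone with sepsis, and monocytic cells can come along, bringing transcripts that you then attribute to neutrophils.

Or take Trpv1-Cre, used in mice to destroy pain and temperature neurons. Some neurons that sense the position of back muscles express Trpv1 in the embryo, so they become targets too. In both cases, "specific" only meant specific among the things examined.

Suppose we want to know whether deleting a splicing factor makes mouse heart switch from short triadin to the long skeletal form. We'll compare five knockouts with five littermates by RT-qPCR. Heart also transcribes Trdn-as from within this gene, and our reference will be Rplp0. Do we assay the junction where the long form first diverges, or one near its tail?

The tail identifies the long form only if our list of transcripts is complete, and whatever we've omitted will be added to the total. Here the uninvited monocyte is a sense RNA from the Trdn-as promoter. Its unannotated first exon splices onto the tail exons, so distal primers falsely report long mRNA in normal hearts, and a strong switch could look feeble.

Choose the first junction, because the forward primer must sit upstream of that internal promoter. Amplify from shared sequence around exon 8 across the splice into exons 9–10, excluding the cardiac-specific end. You can't rescue the tail assay with strand-specific reverse transcription, since both RNAs come from the same strand.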